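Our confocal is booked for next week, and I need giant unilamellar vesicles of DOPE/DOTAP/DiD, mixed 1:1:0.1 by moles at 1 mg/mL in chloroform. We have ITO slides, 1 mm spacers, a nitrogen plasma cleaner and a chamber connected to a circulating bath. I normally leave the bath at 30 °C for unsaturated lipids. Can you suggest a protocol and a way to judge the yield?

The setting that matters most is the bath. Turn it down until a probe at the chamber reads 3 ± 1 °C. With this much DiD, your lipids tend to form interbilayer connections at 30 °C, whereas in the cold they are lamellar. That is the probable reason warm runs fail even with clean electrodes and extra voltage.

1. Plasma-clean the slides, spread about 15 µL of stock, and apply vacuum for 15 minutes.
2. Fit the spacer, fill with 150 mM sucrose, and keep the assembly cold for the full three hours under AC.
3. Work upward from your DOPC amplitude in separate cold preparations. Note diameters too, because colder growth with stronger fields may give smaller vesicles.
4. Treat the viewing glass with 1 mg/mL avidin for 10 minutes and rinse.
5. Dilute into glucose of equal osmolarity, wait 30 minutes at 20 °C, and take the settled vesicles as your yield.

Your confocal can stay at room temperature. If the bottom of the dish is empty, first verify how cold the chamber really was.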